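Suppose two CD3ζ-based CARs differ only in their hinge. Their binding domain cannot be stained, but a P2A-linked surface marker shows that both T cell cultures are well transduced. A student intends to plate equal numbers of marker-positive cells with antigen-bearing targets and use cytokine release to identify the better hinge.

**1. What must be measured before plating, and why?**

The student must measure CAR protein. Even between near-identical constructs, one may accumulate marker with hardly any receptor, so an expression failure would be scored as a bad hinge. Evidence on how often this occurs is thin, so each final construct needs checking.

**2. How can that be done without a binder stain?**

Around day five, lyse both cultures and untransduced cells from the same donor. Run a reducing western blot with equal protein and probe the cytoplasmic region of CD3ζ. Every lane should show endogenous protein near 16 kDa, while the CAR adds a heavier band. Using unsaturated signals, calculate CAR ÷ loading control ÷ marker-positive fraction. This roughly compares total CAR per transduced cell, without proving surface display or providing a validated threshold.

**3. How does the result change the experiment?**

Similar expression permits matching marker fractions with untransduced cells. Substantially different expression confounds the comparison. A missing CAR band despite good marker and endogenous signals calls for plasmid sequencing and a marker-free test. If expression and function return, compare both hinges without the marker.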